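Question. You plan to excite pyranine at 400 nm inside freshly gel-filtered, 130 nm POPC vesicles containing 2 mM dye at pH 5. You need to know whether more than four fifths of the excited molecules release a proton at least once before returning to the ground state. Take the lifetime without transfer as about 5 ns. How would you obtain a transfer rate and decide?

Model answer. Prior deprotonation is no concern, since pH 5 lies well below the ground-state pKa of about 7.1.

The solute is enclosed by a large area of wall, and cumulative weak binding can make solution constants unreliable. Indeed, trapped pyranine transfers at about 5 ns⁻¹ rather than 9, probably through contact with lipid.

That matters only if the answer is sensitive to a twofold change. Transfer competes with decay at 0.2 ns⁻¹, so the fraction transferring is k/(k + 0.2). This is 98% at the bulk rate and 96% at the slower one, and reaches 80% only at 0.8 ns⁻¹. Use the tabulated bulk rate and answer yes. No measurement on the vesicles is needed.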